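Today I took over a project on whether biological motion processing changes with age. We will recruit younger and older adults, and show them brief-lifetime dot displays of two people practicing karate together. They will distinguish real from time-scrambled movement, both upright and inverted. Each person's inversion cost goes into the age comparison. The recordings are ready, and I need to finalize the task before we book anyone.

An age comparison is only informative if the task produces an inversion cost to begin with. My first thought was to offset entire limbs, but that gives about the same threshold in either orientation, perhaps because unbroken limbs still look human. Both groups could score near one, and I might wrongly conclude that age makes no difference.

I therefore need to disturb timing inside the limbs. Every figure will have three limbs and no head. For clips lasting S = 1.5 seconds at strength k, I will sample three offsets between −kS/2 and +kS/2, then distribute that same trio randomly over each limb's three joints. Separate staircases will supply 75 percent correct thresholds, and each person's inverted-to-upright ratio will enter the group comparison.

Before recruitment, I will check in younger volunteers that this ratio is around two, and that giving one offset to each whole limb brings it near one. Those expectations rest on little evidence, and I cannot assume that they hold for older adults.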